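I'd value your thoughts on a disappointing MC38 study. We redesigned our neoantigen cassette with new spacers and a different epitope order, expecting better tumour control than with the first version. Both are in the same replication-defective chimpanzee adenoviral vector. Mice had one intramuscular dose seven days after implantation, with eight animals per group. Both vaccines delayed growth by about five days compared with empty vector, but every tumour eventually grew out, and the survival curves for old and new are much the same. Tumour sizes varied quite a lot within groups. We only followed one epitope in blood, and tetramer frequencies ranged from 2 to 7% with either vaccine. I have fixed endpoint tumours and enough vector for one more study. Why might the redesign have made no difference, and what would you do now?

My best bet is that cassette design wasn't limiting. Spacers and order mainly affect processing, so if the original epitopes were already presented adequately, there was little to gain. Adenoviral responses also peak around two weeks after dosing, by which time your tumours were three weeks old and probably large and suppressive.

Alternatively, you improved responses to epitopes you didn't measure, but those contribute little to killing. MC38 stocks differ, so confirm that yours carries and expresses the mutations. Eight variable animals could also easily hide a modest benefit.

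Before spending the vector, stain the fixed tumours for CD8 and PD-L1. Plentiful CD8 cells with PD-L1 would suggest suppression, while few would suggest poor recruitment or persistence, although endpoint tissue is only a rough guide. Check too whether tetramer frequency tracked growth delay in individual mice.

I'd then compare empty, old and new vectors, each with and without anti-PD-1, typically 200 micrograms intraperitoneally twice weekly for two weeks. Use ten to twelve mice per group, randomised by tumour size, and measure every epitope by ELISpot in five satellite mice per vaccine. If vector is tight, drop the vaccine-only arms. If anti-PD-1 alone usually cures your MC38, vaccinate on day three without it instead.

If breadth and tumour control still match, keep either cassette and work on epitope selection.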